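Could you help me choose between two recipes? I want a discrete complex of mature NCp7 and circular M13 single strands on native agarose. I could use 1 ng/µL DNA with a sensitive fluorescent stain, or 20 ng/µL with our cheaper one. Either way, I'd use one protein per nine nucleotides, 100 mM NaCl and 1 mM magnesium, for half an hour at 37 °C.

Your recipes share a ratio but differ in how close the molecules are to each other, and that matters whenever a binder can hold two stretches of polymer at once. An isolated chain gets tied to itself and shrinks, sometimes enough to speed its passage through a gel. In a crowd, the shrunken chains also meet and merge.

With NCp7 doing the tying, the 20 ng/µL mixture is the likelier to smear or stay in the well. You could easily take that for the proper complex and dismiss the dilute reaction, with nothing above the free band, as a failure.

Use 1 ng/µL with about 0.33 µM protein, and look below the free band. Under those conditions NCp7 compacts each circle so that it runs faster than naked DNA. Aggregation is an additional step, so avoid encouraging it with extra protein, a longer incubation, or less salt or magnesium. Run a long 1% gel overnight at 3 V/cm and stain afterwards. Include DNA alone, both to mark the free position and to reveal linear contaminants, which aggregate more readily.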